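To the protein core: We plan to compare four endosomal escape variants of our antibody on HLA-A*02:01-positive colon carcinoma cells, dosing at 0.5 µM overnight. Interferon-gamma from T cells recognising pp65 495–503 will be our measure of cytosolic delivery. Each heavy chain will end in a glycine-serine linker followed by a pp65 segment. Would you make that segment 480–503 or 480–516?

Reply: Your T cells will report that the epitope is displayed, but not whether it was ever inside. When an assay can't tell arrival at a boundary from passage across it, both count as entry. Microbiologists meet this on culturing ground-up lymph nodes, where bacteria lodged in the capsule yield colonies just like those in the immune tissue.

Your equivalent is fusion that never leaves the cell surface. With 480–503, the epitope's C-terminus is already finished, and it can load MHC-I externally despite the attached antibody. Even a variant that can't escape could look successful, obscuring the differences you want.

We would make 480–516. The 13 native downstream residues prevent external loading and are enough for processing after delivery. A token extension won't do, since fewer than seven gives no presentation, probably because the proteasome removes short tails poorly. Let us also put this segment on an escape-deficient antibody, which should give only background. Accept variants that are positive after 18 hours at 37 °C and negative after 3 hours at 4 °C, washing and lightly fixing both sets of cells before adding T cells so that bound fusion can't enter on warming.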